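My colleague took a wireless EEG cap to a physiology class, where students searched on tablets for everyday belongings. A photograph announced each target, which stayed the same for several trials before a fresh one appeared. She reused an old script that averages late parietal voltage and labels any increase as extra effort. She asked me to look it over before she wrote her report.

Her script could reverse the conclusion. With photographs, the late positive component's window may hold a frontocentral negative slow wave, whose decline over repeats pushes voltage upward. Parietal electrodes might also miss it.

I advised pooling repeats and inspecting Fz, Cz, Pz and the 475–700 ms map against averaged mastoids. Given a sustained frontocentral negativity, she should use signed mean Cz voltage and report increases as a diminishing wave. The N2 (200–250 ms) and N400 (350–450 ms) need their own scores. This account remains tentative, so she should also check whether searches got faster.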